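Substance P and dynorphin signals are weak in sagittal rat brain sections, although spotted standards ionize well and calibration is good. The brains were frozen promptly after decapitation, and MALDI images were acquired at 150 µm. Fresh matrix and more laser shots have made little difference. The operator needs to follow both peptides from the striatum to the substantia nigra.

Heat-stabilize the next brains at 95 °C before they are ever frozen, beginning within a minute of decapitation. The likely fault is enzymatic cleavage, which freezing interrupts but does not abolish. It probably continues during section preparation, and no laser setting can recover a cleaved peptide.

Have the conductive stabilizer hot in advance and use an identical delay for every rat. Put the intact brain in the holder, draw the vacuum for good contact and choose the fresh-tissue program that preserves structure. Allow the full time set for that thickness so that the center is treated, then freeze for storage at −80 °C.

Many intact peptides should gain about two- to sixfold, though this estimate rests on limited evidence. Confirm the fix against snap-frozen tissue by calculating substance P(1–9) intensity divided by intact substance P intensity in each region. The fragment should drop as the parent climbs. If both climb equally, you have only improved sensitivity.

A slightly flattened brain with small holes is normal and should still image well at your pixel size.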